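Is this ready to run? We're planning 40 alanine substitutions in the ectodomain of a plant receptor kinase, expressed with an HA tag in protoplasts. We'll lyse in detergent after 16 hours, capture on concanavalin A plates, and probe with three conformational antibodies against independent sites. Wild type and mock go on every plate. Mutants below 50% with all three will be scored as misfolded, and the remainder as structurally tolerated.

Your last sentence draws a conclusion about a protein in its usual setting from a sample that has been extracted and enriched. Such handling might alter what a probe can reach, or favor some molecules over others, so the score may partly reflect the preparation.

Here the handling is detergent plus concanavalin A. Lectin-capture ELISA of a membrane glycoprotein can flag far fewer mutants as misfolded than staining in cells does, although no explanation has been established. The evidence is too limited to say that your receptor will behave that way. If it does, your "tolerated" group will contain positions that the fold may depend on.

I'd add one arm before starting, since lysate binding alone cannot show that a substitution is tolerated. Fix and permeabilize part of each protoplast batch, and run the same antibodies by flow cytometry on the membrane-associated receptor. Include everything that passes the ELISA. Titrate both assays into the linear range, choose a dye clear of chlorophyll fluorescence, and aim for wild-type staining above five times background. Set aside mutants with HA signal below about 40% of wild type, then apply your 50% rule to both mock-subtracted datasets.

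If format doesn't matter for your receptor, the two lists should agree within replicate scatter. Label any consistent mismatch as format-dependent, and check its signaling or surface delivery before saying anything about its fold.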